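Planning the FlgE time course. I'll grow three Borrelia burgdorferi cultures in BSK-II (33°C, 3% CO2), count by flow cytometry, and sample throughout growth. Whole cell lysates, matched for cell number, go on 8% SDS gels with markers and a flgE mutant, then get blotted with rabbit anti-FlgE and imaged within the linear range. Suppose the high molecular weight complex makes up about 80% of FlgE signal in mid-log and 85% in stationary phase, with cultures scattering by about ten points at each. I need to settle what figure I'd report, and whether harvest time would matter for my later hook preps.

A growing spirochaete keeps its existing hooks while building new ones, whose FlgE becomes covalently cross-linked after assembly. As division slows, fewer hooks are young, so a slight rise in the complex is plausible. The links are stable, and minutes of pelleting and washing should change little in a cell that takes many hours to divide.

The cell does experience BSK-II differently from a host and changes its surface proteins accordingly. Cross-linking, however, is self-catalysed by assembled FlgE, making a culture artefact unlikely, and the later hook preparations will come from culture anyway. During blotting, the large complex may transfer less efficiently than monomer. That could shift the absolute percentage, but it acts similarly at both stages and is unlikely to conceal a large change.

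The figure to report is roughly 80–85% of detected FlgE signal in the complex, with about ten points of scatter between cultures. With three cultures, the five-point difference does not establish a growth-phase effect, although a small one remains possible. The complex predominates at both stages, so harvest time should matter little for this purpose. A consistent late-log or early stationary harvest is sensible for yield.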